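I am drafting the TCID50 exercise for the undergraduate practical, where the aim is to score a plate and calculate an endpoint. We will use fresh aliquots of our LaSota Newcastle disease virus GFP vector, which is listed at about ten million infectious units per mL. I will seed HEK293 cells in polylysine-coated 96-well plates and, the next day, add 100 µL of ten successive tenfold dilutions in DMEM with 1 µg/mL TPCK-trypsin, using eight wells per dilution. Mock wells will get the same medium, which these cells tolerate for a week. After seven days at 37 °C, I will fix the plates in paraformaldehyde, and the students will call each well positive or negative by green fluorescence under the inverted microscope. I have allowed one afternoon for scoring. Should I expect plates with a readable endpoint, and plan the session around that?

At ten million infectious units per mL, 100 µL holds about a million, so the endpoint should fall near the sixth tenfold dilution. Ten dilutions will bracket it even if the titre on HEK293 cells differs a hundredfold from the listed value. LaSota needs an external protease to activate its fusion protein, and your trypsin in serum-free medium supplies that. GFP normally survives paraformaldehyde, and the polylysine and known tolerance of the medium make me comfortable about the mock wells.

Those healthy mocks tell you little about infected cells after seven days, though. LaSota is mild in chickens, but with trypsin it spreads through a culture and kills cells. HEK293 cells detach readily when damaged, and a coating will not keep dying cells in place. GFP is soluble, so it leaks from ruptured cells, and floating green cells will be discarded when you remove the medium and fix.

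Would such losses change a student's call? You are scoring each well as positive or negative by fluorescence, so any remaining patch of green cells is enough, and nobody has to judge how damaged the monolayer looks. Losses should be greatest in the first dilutions, where nearly every cell is infected at once. The endpoint is set much further along, in wells that begin with one or a few infectious units. At the sixth dilution, about five of eight wells should be infected, and the virus needs successive rounds to spread through them, producing newly green cells as it goes.

The pace of damage is something I cannot calculate, but limited experimental evidence suggests that LaSota vectors tend to affect HEK293 monolayers slowly, and day seven is a workable time to read them. A glance in transmitted light at any unexpectedly dark well near the concentrated end will tell the students whether it has simply lost its cells.

I would expect readable plates, with the transition probably around the sixth or seventh dilution. Keep the cells, medium and seven-day incubation as drafted, and plan the afternoon around scoring and calculating the endpoint.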